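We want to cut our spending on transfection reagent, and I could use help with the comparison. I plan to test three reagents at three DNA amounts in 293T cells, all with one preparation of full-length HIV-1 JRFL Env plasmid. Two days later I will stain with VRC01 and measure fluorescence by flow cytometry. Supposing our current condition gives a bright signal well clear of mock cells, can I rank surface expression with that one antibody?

Yes, VRC01 is a reasonable measure for this comparison. It becomes misleading when the Env itself stains poorly with it. JRCSF on transfected 293T cells is the example to remember: it is well expressed and behaves as efficiently cleaved, but barely stains with VRC01 or b12, even though both neutralize its pseudovirus. For such an Env you would measure expression with 2G12 or PGT121, and judge PGT151 and F105 separately against that marker to assess cleavage.

Your wells all receive the same JRFL plasmid. The epitope is identical throughout, and JRFL stains strongly with VRC01, so a dimmer well indicates less surface Env. You don't need an additional expression marker.

Run replicate wells for each condition, along with mock-transfected cells. Harvest them together, stain equal cell numbers with the same saturating VRC01 concentration, and keep the cytometer settings fixed. Gate on live single cells, then record the percentage positive and the fluorescence above background. Rank the conditions on VRC01 staining, and buy the cheapest reagent that gives the expression you need with healthy cells.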